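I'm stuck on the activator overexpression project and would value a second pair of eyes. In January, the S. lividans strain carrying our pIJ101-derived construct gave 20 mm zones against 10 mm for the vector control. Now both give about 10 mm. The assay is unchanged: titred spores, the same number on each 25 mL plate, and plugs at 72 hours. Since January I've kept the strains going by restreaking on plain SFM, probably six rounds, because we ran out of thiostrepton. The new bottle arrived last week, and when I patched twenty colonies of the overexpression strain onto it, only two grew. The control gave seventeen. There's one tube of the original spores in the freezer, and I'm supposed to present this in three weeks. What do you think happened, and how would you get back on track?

Your overexpression strain has almost certainly lost the plasmid from most of its population during six rounds without selection. Only 10% of colonies remain resistant, against 85% of the control, which suggests that the insert imposes a cost. A mostly plasmid-free lawn would give just the baseline zone you see, so January's result may well be sound.

Go back to the frozen spores now. Scrape a little from the tube without thawing it, and streak on SFM with 50 µg/mL thiostrepton. Spread a few selective lawns at the same time to save a round of growth. Treat the control likewise, using resistant patches if it has no frozen stock, and include plasmid-free S. lividans to check the new antibiotic.

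During the first week, check plasmid from four to six colonies by restriction digest and send one or two for sequencing, because pIJ101 derivatives can lose insert while retaining resistance. Harvest the lawns at five to seven days, freeze plenty of single-use aliquots in 20% glycerol, and titre with and without thiostrepton. Similar counts mean the stock is good to use.

In week two, run January's assay with at least three plates per strain, leaving week three for a repeat with verified clones. Keep thiostrepton out of the production plates, since it will travel in the plugs and inhibit Gram-positive indicators. If your promoter needs it for induction, match January's dose and include uninoculated plugs from that medium.

Grow up the two resistant patches as a backup, but check their plasmids, as they may have persisted by losing activator expression. I would also start retransforming with verified DNA now, in case the frozen stock disappoints. Longer term, an integrating vector such as pSET152 with ermE* driving the activator would be more stable, at lower copy number.

If the repeat isn't ready for the talk, show January's result as preliminary alongside the patch counts, which give a credible explanation for the lost effect.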